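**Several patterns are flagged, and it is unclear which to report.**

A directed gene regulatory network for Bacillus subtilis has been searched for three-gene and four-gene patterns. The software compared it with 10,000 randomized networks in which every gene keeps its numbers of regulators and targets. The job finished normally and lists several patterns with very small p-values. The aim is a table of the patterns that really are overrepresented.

**Likely problem.** Randomization by edge switching makes each network out of its predecessor. The sequence can dwell on similar networks, often shrinking the apparent spread, so a second job may return p-values many orders of magnitude away.

**Remedy.**

1. Look up which statistic is tested. Concentration is a pattern's count over the count of all connected subgraphs of equal size. Because randomization moves both numbers, it can disagree with the raw count, even in direction. Fix your primary statistic now and obtain both if possible.
2. Launch at least four jobs with different seeds, keeping the counts for every network. Overlay the histograms and compare means, standard deviations and verdicts. This is the most important check.
3. Estimate each job's effective sample size, N/(1 + 2Σρ), from its N networks and its autocorrelations ρ summed over lags. A good value does not replace step 2, since a trapped job can look healthy.
4. Where jobs disagree, raise the switches before and between samples and repeat. Alternatively, pair edge stubs at random and throw out every invalid network whole. This removes the need for steps 2 and 3 but is usually too slow. Mark persistent disagreements as unresolved.
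5. Replace p-values converted from z-scores with (b + 1)/(N + 1), where b networks equal or exceed the observation, since counts may be skewed or have several peaks. Claim nothing below roughly one over the effective sample size.
6. Multiply each p-value by the number of patterns tested. Correlate the patterns' counts across random networks, as tightly linked patterns may be a single finding.
7. Tabulate the statistic, sampler settings, fold enrichment, empirical p-value and range over jobs. Word concentration results as a larger share of subgraphs, and label anything run once a candidate.

**Limits.** How often these failures occur is unknown, particularly for undirected networks. Matching jobs do not prove that sampling was uniform.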